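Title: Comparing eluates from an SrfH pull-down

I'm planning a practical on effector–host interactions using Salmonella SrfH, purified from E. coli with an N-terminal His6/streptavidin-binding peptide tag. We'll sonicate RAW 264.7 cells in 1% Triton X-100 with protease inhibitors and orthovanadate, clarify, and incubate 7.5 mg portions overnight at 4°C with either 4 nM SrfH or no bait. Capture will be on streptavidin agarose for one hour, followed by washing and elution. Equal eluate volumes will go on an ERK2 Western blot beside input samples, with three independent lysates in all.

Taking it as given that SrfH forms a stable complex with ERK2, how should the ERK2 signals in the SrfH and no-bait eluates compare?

If your inputs looked good and the no-bait lane was clean, but the SrfH lane was blank, I would first suspect that too little bait had reached the eluate, since neither control reports on that. Although 4 nM sounds low, it is 4 pmol per millilitre. If only 1% of that came through carrying ERK2, you would have roughly 2 ng per millilitre of binding reaction, within reach of a good Western blot. ERK2 is abundant and should exceed the bait in 7.5 mg of lysate, so a stable complex ought to do considerably better.

Capture could also fail unnoticed if free biotin and biotinylated carboxylases from the cells occupied the streptavidin. They would have to fill nearly all the sites, though. A typical portion of resin offers roughly a nanomole or more, well above both your bait and the biotin expected from washed cells. That excess also favours capture and retention of the tag, which binds with nanomolar affinity, so an hour is reasonable.

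A misleading positive could arise if ERK2 stuck to the tag or to an E. coli contaminant, because the no-bait sample contains neither. There is no particular reason for ERK2 to bind this tag, however, and a few picomoles of protein add very little sticky surface compared with the beads, especially in 1% Triton. Such binding is unlikely to rival a stable complex.

You should see a clear ERK2 band at about 42 kDa in the SrfH eluate and little or none in the no-bait eluate, across all three lysates. It may represent only a small fraction of the input ERK2 because the bait is limiting, so load a generous, equal share of each eluate.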